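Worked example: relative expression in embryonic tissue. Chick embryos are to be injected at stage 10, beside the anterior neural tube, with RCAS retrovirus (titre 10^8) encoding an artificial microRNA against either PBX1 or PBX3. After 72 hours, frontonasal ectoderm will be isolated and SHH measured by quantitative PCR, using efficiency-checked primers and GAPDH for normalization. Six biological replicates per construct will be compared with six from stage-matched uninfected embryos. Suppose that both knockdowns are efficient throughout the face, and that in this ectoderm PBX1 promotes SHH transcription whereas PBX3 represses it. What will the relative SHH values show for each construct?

The first consideration is whether knockdown arrives in time. A stage 10 embryo reaches roughly stage 22 after 72 hours, and SHH appears in frontonasal ectoderm at around stage 20, roughly the last half day to day of that interval. If the titre is per millilitre, an injection of roughly 0.1 µl delivers about 10^4 infectious particles. RCAS is replication competent and spreads through dividing cells, leaving about two days for infection and PBX turnover before SHH switches on. Efficient knockdown is also given, so there should be little earlier SHH transcript to mask the response.

The uninfected controls leave open whether injection, infection or microRNA expression itself changes SHH, for example by delaying development or competing for microRNA processing. To reverse either result, this shared effect would have to exceed the specific one. As a rough illustration, a twofold change in either direction moves the normalized threshold by one cycle, whereas a 20% nonspecific reduction moves it by about a third of a cycle. True values of 0.5 and 2 would become 0.4 and 1.6, preserving both directions. RCAS is generally well tolerated by chick embryos, and stage matching limits the effect of delay, so a larger disturbance is unlikely. Moreover, both constructs share the vector and procedure, so a common artefact would push them the same way and could not produce opposite changes. A scrambled microRNA virus would refine the magnitudes, but is unlikely to alter the pattern.

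With uninfected ectoderm set to 1, PBX1 knockdown should give a relative SHH value below 1, because an activator has been removed, and PBX3 knockdown should give a value above 1, because repression has been relieved. The corresponding ΔΔCt values will be positive for PBX1 and negative for PBX3. The exact fold changes cannot be derived from the information given.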